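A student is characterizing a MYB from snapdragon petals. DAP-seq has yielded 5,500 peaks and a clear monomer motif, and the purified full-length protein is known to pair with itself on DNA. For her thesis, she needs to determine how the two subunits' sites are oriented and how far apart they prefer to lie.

Most people would first count paired consensus matches. What could that miss?

It could miss even the most frequent dimeric site, because tight packing can change one half's preferred bases beyond recognition.

What should she do before declaring tight arrangements absent?

She should derive whole-site matrices from long-insert SELEX, imposing the monomer on neither half, and measure their enrichment in peaks over shuffled peaks.

How can she tell whether an altered half matters?

She should replace its informative bases in the matrix and rescan, looking for a steep loss of matches. Well-validated examples are scarce, so she cannot assume it does.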